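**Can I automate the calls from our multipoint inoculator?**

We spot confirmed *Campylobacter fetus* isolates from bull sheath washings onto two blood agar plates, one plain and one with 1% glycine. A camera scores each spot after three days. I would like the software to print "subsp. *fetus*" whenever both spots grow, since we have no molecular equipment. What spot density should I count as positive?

**Best answer**

What stands out is that your only glycine plate contains 1%. Subsp. *venerealis*, including biovar intermedius, can tolerate up to 1.1%, so even a dense spot may be the agent of notifiable bovine genital campylobacteriosis. Adjusting the camera cannot fix that overlap.

Give the inoculator more plates. Stamp McFarland 1 suspensions onto duplicates containing 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v), counting the blood in the final volume. Incubate microaerobically at 36–37°C for about three days, and have the software store the highest concentration with clear growth.

It should print "presumptive *fetus*" only when that value exceeds 1.1% and both H2S and selenite tests are positive. At 1.1% or below, two positive reactions suggest intermedius and two negatives suggest classical *venerealis*. Flag anything else for repetition.

The cutoff rests on little evidence, and this spacing is unvalidated, so reserve pins for genetically typed strains of all three kinds. Each must grow on plain agar, with only *fetus* growing beyond 1.1%. Send suspected *venerealis* and any breeding certification cases out for genetic confirmation.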